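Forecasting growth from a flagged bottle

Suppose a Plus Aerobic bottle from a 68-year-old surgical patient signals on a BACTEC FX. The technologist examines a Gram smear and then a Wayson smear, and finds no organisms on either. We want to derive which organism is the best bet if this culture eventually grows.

The usual bet is staphylococci, but that uses prevalence alone and ignores the blank smears. For each species:

Expected misses = number of isolates × fraction missed by both stains.

That fraction is at least 0.1 for Candida albicans and about 0.01 or less for Staphylococcus aureus, a gap large enough to outweigh prevalence. In adult BACTEC cultures, yeasts consequently supply about half the missed isolates, nearly all C. albicans.

Tally your own fractions by species after each stain. For this patient, subculture, reincubate and keep candidemia under consideration.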